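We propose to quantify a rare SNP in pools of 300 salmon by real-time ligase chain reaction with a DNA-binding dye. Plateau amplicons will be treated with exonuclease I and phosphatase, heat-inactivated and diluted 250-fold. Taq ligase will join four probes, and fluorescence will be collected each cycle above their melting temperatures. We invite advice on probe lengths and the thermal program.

Review: Carryover of PCR primers and nucleotides would be the usual objection, but your enzymatic cleanup answers it.

My concern is an observation step that doubles as an incubation. Conditions that make binding unfavourable seldom abolish it, and an active enzyme can make a passing encounter permanent. During fluorescence collection, your ligase probably seals briefly paired probes, creating templates for later cycles. Background would rise sooner, and pools containing a single carrier could be scored as having none.

The proposal should state that the read hold appears to permit false ligation even 5–10°C above predicted probe Tms. Evidence is sparse, but ten unnecessary seconds can roughly triple both detection and quantification limits. Please specify the briefest hold that gives dependable readings, trying 15–30 seconds near 75°C, after about 6 seconds of ligation at 54°C. On each strand, pair a 65–67°C probe with a 69–70°C one, and keep the product's Tm at least 10°C higher.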